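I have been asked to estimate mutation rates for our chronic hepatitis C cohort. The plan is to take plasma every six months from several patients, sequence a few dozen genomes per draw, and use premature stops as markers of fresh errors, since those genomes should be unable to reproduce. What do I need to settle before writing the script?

I need to decide what counts as an event. An identical stop has been seen across visits in acute hepatitis C, and if such copies share an ancestor, a simple tally counts one mutation several times. Counting once per host is a reasonable default there. Nobody has established it for chronic infection, so I must examine each repeat before collapsing it.

I will start by looking for editing signatures, such as G-to-A changes at tryptophan codons. Editing can create the same stop independently, so those sites get their own rate.

Next I will tabulate every stop by position, patient, draw and flanking bases. Multiplying the genomes sequenced by the typical rate of that substitution gives me the copies expected by chance. A repeat becomes one event if it far exceeds that figure, sits outside editing contexts and occurs in only one of the patients. Persistence between draws strengthens the case.

Other repeats get separate analysis, and like the edited ones, they stay unmerged unless something such as shared rare mutations indicates kinship. I will build the table first and have the script print both merged and unmerged rates.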